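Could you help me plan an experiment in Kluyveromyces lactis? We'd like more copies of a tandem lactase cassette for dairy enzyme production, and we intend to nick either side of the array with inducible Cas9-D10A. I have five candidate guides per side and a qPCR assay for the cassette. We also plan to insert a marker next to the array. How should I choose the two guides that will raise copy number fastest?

Insert the marker first, because engineering a locus can change a guide's strength. Then measure each guide alone, but use that ranking only to choose pairs for testing.

At the native CUP1 array of Saccharomyces cerevisiae, two strong guides can be less than additive, and a strong guide can expand the array faster with a moderate or even nearly inactive partner. That may not hold in your organism, so treat it as a risk to check.

1. Pair your best guide with the strongest guide on the opposite side.
2. Also pair it with one or two weaker ones. Don't exclude a guide for doing little alone.
3. Run these pairs together in the finished strain, alongside each guide alone and a non-targeting control.
4. Induce triplicate cultures for three days, recording growth and measuring starting and final copy number by qPCR.
5. Divide copies gained by generations elapsed.

Keep the exact sequences and positions of the winner, since the advantage belongs to that pair. Use a weaker partner if it gives the higher absolute rate, and otherwise use your two strongest guides.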